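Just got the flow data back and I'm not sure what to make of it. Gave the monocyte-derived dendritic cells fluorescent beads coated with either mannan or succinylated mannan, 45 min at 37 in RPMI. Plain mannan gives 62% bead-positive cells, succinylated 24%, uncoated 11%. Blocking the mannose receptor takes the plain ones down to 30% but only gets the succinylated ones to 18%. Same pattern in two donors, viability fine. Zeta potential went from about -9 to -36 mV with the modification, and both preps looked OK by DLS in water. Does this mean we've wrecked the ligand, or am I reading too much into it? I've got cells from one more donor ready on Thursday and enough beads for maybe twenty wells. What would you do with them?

You've probably weakened the ligand, as receptor-blockable uptake fell from 32 points to 6. Succinylation can mask the hydroxyls the receptor needs, but charge repulsion, poorer coating or aggregation in medium could contribute.

1. Before Thursday, repeat DLS in RPMI and compare carbohydrate per bead by phenol-sulfuric acid. Fix any mismatch first.
2. Use eighteen wells for all three bead types in duplicate with isotype control, mannose receptor block, or that block plus anti-DC-SIGN, which may explain the residual uptake.
3. Keep the last two for mannan and succinylated beads at 4 °C to estimate surface sticking.

If coating and dispersion match, test soluble polymers as competitors of mannan binding to recombinant receptor. Weak competition points to ligand damage, so lower the substitution. Normal competition implicates the bead surface.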